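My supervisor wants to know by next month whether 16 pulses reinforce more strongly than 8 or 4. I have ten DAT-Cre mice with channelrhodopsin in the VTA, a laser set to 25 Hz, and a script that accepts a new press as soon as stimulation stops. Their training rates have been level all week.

A rushed comparison could declare the trains equal when it had only measured how fast mice can press. I will disarm the lever, unsignaled, for 1 s after the last pulse. I expect 16 pulses to hold responding, 8 to slip and 4 to approach floor.

Since results conflict between labs, I will first check shorter and longer gaps. Three seconds may suppress everything, even though rats can manage 20. Requiring several presses could also wipe out responding, but 5–10 merits a pilot because it can separate frequencies in rats. Whether it separates durations remains open.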